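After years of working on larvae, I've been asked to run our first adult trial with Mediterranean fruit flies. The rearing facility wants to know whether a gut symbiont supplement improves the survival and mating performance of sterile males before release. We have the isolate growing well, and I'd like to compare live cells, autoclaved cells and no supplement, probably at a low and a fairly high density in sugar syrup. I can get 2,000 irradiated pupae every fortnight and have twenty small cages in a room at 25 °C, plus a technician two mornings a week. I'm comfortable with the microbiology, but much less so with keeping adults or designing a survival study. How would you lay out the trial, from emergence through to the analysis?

I'd run five treatments (control, plus live and autoclaved at both densities) in four cages each, repeated over three deliveries.

- Put 50 newly emerged males in each randomly positioned cage, with water, about 65% humidity and 14 hours' light.
- Feed washed cells at roughly 10⁶ and 10⁸ per ml for five days, renewing daily, then plate a few guts.
- On days 5 to 7, compete marked subsets against wild males for virgin wild females, in morning tests, ideally in field cages. Book your technician for these.
- Keep the rest on the facility's diet, counting deaths daily yourself. Finish with 48 hours without food, freeing the cages within the fortnight.
- Analyse survival with mixed Cox models and mating with binomial models, including batch and cage, since cages are your replicates.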